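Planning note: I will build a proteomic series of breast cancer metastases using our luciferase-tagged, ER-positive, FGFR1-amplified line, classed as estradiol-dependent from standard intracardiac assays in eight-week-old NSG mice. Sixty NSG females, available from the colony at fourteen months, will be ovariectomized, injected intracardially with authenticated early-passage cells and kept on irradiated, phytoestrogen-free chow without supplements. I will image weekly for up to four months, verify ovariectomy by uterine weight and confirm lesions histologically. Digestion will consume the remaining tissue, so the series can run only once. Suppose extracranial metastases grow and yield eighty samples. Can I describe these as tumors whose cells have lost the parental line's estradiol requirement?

To say that the cells have lost a requirement, I need them to behave differently from the parental line under the same conditions. Authentication and histology cover the identity of the cells and lesions. The chow removes dietary estrogens, and uterine weight should reveal ovarian remnants or substantial systemic estrogen, although it cannot exclude local production within a lesion.

My reference, however, is dependence measured in eight-week-old mice, while these hosts will be fourteen to eighteen months old. Age changes marrow fat, bone turnover, stroma and inflammatory signalling, and ovariectomy itself increases adiposity and bone resorption. Such tissues could supply growth signals that young hosts do not. That matters particularly for an FGFR1-amplified line, since FGF signalling can sustain ER-positive cells when estrogen is scarce. I am guessing at that mechanism, but I have no evidence that unchanged parental cells need estradiol in an old mouse.

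Growth could therefore mean either that the cells changed or that the aged host supported them as they were. Four months allows time for selection, but does not demonstrate it. Eighty samples would not separate these readings, since all share the same host background, and proteomic differences could reflect either. The discriminating test is to return recovered cells to the setting in which dependence was defined, and digesting everything would make that impossible.

As planned, I could call these only metastases that grew in aged, ovariectomized mice without estradiol supplementation. Claiming more runs a serious risk of attributing a host effect to the cells. I will cryopreserve viable portions of representative lesions before digestion, then compare them with parental cells in eight-week-old ovariectomized NSG mice, with and without estradiol. I will describe the requirement as lost only where recovered cells grow unsupplemented and parental cells do not.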